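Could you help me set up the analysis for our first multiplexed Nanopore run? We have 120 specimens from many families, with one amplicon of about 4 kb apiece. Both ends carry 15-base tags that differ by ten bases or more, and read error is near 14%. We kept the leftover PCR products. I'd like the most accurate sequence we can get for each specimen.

At your error rate, a damaged tag or its flanking DNA can pass for a different tag, however safe the spacing looks. Tolerating four edits brings in many more reads, but it can blend specimens and multiply errors in the finished sequences roughly tenfold. I would proceed this way.

1. Keep only reads matching both tags within two edits. Configure primer matching separately.
2. Apply quality and size filters, then check that every specimen retains 30 reads or more.
3. Where one falls short, go to three edits at most. Resequence your leftover products to fill the gaps, budgeting for at least 100 usable reads each.
4. Screen each read set for mixed taxa by clustering, then assemble and polish.
5. Obtain independent references for a few deeply covered specimens. Assemble repeated random subsamples at increasing depths, and add sequencing if accuracy is still improving at your target.

The best tolerance is not well established across pipelines. Try several, and keep below the point where unused tag combinations or misplaced taxa suddenly take a larger share.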